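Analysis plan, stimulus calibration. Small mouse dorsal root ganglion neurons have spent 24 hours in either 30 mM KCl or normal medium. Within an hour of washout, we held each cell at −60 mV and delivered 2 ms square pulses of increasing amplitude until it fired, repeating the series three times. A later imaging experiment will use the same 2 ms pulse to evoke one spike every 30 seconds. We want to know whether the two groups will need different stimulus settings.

An abrupt current pulse can trigger a spike before many sodium channels have inactivated. A neuron with reduced sodium current may therefore answer a pulse normally while failing during slow or sustained input. When the aim is to compare overall excitability, this makes it necessary to add ramps, count ramp failures and extend long steps to four times rheobase.

Our imaging experiment, however, will use only isolated 2 ms pulses. It involves no slow depolarization, and 30 seconds allows ample recovery from a single spike. The calibration stimulus is the very stimulus whose effect we need to predict, so we will use the ordinary pulse threshold, as follows.

1. We will apply the same recording quality criteria to both groups and report exclusions, resting potential and input resistance.
2. For each series, we will take the smallest current that evoked an action potential, inspecting the trace to distinguish the spike from the stimulus artifact. The median of the three values will be that cell's threshold.
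3. We will plot thresholds by group and culture preparation, then estimate the group difference and its 95% confidence interval, accounting for cells that share a preparation.
4. We will choose a working amplitude for each group somewhat above the upper end of its thresholds. If the distributions largely overlap, the higher setting will serve for both.
5. We will verify in fresh cells, at the same holding potential and time after washout, that each pulse produces exactly one spike. If no fixed setting does so reliably, we will adjust the amplitude cell by cell.

The report will state how much current each group needs to fire to a 2 ms pulse, and its conclusion will be confined to that stimulus. Ramp recordings would not alter the choice of setting, so none are planned.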